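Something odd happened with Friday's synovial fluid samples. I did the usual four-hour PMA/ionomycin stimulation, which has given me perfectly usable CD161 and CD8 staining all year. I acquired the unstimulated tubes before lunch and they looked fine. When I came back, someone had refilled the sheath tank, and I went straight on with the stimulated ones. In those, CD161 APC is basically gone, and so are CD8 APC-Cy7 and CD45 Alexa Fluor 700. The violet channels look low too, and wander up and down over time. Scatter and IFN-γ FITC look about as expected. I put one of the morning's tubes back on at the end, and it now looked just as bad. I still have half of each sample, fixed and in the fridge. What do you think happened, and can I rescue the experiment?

Most likely air got into the fluidics during the refill, or the tank didn't reseal, and your samples are fine. The morning tube going bad points to the instrument. Unstable sheath flow changes the travel time between lasers, so red and violet signals miss their timing windows while blue scatter and FITC survive.

Before using any more sample:

- Reseat the tank lid, gasket and connectors, and check the pressure and fill level.
- Bleed the sheath filter, prime two or three times, and run water for five to ten minutes.
- Run QC beads, resetting laser delays only once flow is stable. Red and violet signals should stay flat against time.
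- Run a little unstimulated sample and compare it with Friday morning's file.

If the beads still wander or read low, ask the core to check pressure regulation and the lasers, or use another cytometer with fresh compensation controls.

Friday's stimulated files can't be repaired, so rerun both the stimulated and unstimulated halves in one session, as soon as you can. Keep them cold and dark, and wash them into staining buffer if they are still in fixative. If they are already stained, watch for APC-Cy7 breakdown, which spills into APC and can make CD8 cells look falsely CD161-positive.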